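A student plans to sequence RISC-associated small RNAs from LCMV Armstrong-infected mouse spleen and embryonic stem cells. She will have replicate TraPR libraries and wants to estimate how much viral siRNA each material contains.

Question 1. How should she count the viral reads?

She should keep segment termini, map with soft-clipping, flag terminal reads bearing a non-templated 5′ G, and count 21–23-nt reads with and without them in every replicate.

Question 2. Why isn't size enough?

Terminal reads create a 20-nt peak in spleen, but in stem-cell libraries, 21-nt versions enter the counting window and may inflate the estimate.

Question 3. Which count should she report?

Neither is proven more accurate, since flagged reads could reflect breakdown or dicing. She should give both when the conclusion differs, and the ordinary count when it holds.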